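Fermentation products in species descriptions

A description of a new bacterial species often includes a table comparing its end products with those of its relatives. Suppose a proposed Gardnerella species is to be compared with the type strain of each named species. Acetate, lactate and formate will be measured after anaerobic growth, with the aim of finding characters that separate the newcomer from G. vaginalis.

A type strain anchors a name, but its metabolism need not represent every member of the species. Formate is undetectable as a secreted product of G. vaginalis ATCC 14018 in anaerobic broth, yet UPII 315-A and isolates of several other Gardnerella species release it. A table restricted to type strains could therefore present formate as a distinguishing character when it varies within G. vaginalis itself.

Retain the type strains, and add UPII 315-A and further independent isolates where available. Incubate triplicates anaerobically in one medium for 48 h at 37°C. NYCIII with an enzymatic formate assay is one serviceable choice. Record OD600 and calculate net secretion as the supernatant concentration minus that of uninoculated medium. Score a strain as negative only when it and the control grow well and the control yields formate.

Measure the other acids in each isolate as well, since the formate result does not establish how they vary. In the finished table, enter formate for G. vaginalis as strain dependent, and base the distinction on other characters.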